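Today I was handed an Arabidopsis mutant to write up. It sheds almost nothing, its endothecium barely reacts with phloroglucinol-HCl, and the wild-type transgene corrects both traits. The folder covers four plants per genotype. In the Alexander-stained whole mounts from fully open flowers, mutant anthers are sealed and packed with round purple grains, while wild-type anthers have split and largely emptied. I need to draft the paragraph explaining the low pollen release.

My first reading is failed dehiscence. When would that be wrong? It goes wrong when pale staining stands in for looking at the anther. Phloroglucinol mostly picks up coniferaldehyde residues, so an unstained anther can be lignified and open normally, with little to shed because the grains have aborted.

Here the whole mounts already answer that. The mutant anthers are still shut after wild type has opened, and they are full of grains with cytoplasm. The pollen is present and trapped. I can use the ordinary interpretation without ordering another experiment.

First, I will tally open and closed anthers from the existing images, summarising by plant so that my replicates are the four plants.

Second, I will lead the figure with mutant and wild-type whole mounts at the same magnification, since they carry the conclusion. The legend will give the flower stage and explain that purple marks cytoplasm. I will call the grains filled, because this stain does not measure germination.

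Third, I will put the shedding data beside those images and state that release is low because the anthers fail to open at flowering.

Fourth, I will add the phloroglucinol panel and say that it suggests altered lignin content or composition in the endothecium. That fits an opening defect, as occurs in some secondary wall mutants, and I can offer it in the discussion as a plausible mechanism.

Fifth, I will present the complemented line as evidence that this gene is responsible for both the staining and the shedding phenotypes.

My draft sentence is: "Mutant anthers remained closed in open flowers and retained filled pollen grains, indicating that defective dehiscence accounts for the low pollen release." I will assemble the figure around that and send it on.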